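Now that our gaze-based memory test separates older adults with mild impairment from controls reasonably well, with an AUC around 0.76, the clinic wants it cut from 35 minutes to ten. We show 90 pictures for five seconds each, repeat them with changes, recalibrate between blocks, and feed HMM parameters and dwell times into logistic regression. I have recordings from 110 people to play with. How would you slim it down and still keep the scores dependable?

I would aim for about 36 pictures, shown twice for four seconds. That is under five minutes of viewing, leaving five for setup, transitions and a delay. Your current viewing totals only 15 minutes, so much of the saving can come from overhead.

1. Calibrate once, then recalibrate only after a failed drift check, say above 1.5°.

2. Simulate 24, 36 and 45 pictures at three, four and five seconds by truncating your recordings. Favour pictures with reliable tracking and no floor or ceiling effects, keeping a mix of change types.

3. Try ridge regression with two or three features, led by the proportion of dwell on the changed region. HMM parameters suffer most from fewer fixations, so keep them only if they add value, using shared states. Fits to short scanpaths can depend on their random starts, so refit under at least ten preset seeds and judge the AUC gain across all of them.

4. Put all picture and feature selection inside repeated, nested cross-validation by participant. With 110 people, selecting beforehand will inflate the AUC.

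5. Set your criteria first, such as an AUC loss under 0.03 and split-half reliability around 0.8.

Truncation cannot simulate the shorter memory delay and reduced interference, which may make the test too easy. If a pilot shows that, run the two phases either side of another nonvisual clinic task. Then freeze the design and validate it in new patients, with a fresh cutoff and a retest using alternate pictures, before clinical use.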